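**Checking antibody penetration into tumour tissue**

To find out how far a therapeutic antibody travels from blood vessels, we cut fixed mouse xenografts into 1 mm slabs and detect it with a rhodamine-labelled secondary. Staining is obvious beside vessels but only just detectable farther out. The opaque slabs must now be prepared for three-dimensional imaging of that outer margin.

1. Avoid defaulting to RIMS. Rhodamine is a xanthene dye, and the more iohexol (Histodenz) surrounds it, the dimmer it becomes, making penetration look shorter. Other iodinated contrast agents also reduce signal.
2. Prepare OPTIClear, which replaces over half the iohexol with other index-raising solutes. Each 10 mL contains 3.2 g iohexol, 2.05 mL 2,2'-thiodiethanol for lipid-rich regions and 2.0 g N-methylglucamine to infiltrate dense protein. Dissolve in water and set pH 7-8 with hydrochloric acid before completing the volume.
3. Give rinsed slabs six hours at 37 °C in three or more volumes, shaking gently so that their centres equilibrate.
4. Validate on offcuts, since evidence outside brain is limited and some dimming remains. At fixed settings, calculate retention as (signal − background in medium)/(signal − background in buffer). Measure at the surface, where transparency is least likely to disguise losses, then confirm that deep margins remain visible.
5. Image in the incubation liquid after equal, short delays, then transfer to PBS, because fluorescence declines during extended soaking.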